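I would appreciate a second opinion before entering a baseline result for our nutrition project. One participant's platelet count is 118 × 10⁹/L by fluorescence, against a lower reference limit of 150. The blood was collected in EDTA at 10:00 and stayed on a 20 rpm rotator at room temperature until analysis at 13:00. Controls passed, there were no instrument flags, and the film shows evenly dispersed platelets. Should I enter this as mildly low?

An automated count comes from detecting platelets one by one, so it falls falsely when they stick together in the tube. That matters when citrate blood is continuously rotated. The three-hour loss roughly doubles to about 30%, exceeding the familiar 10–20% allowance and making a normal count look mildly low. Magnesium sulfate blood, which keeps well standing upright, suffers a similar loss on a rotator.

Your sample was in EDTA, where counts barely change over three hours of this handling. Some people do have EDTA-dependent clumping, but neither your film nor your analyzer suggests it. The ordinary reading is the right one, and you can proceed as follows.

1. Enter 118 × 10⁹/L as measured and mark it as mildly low. Apply no dilution factor or allowance for mixing.
2. Record the tube type and the collection and analysis times as usual.
3. Pass the result to the project clinician, who can compare it with earlier counts and arrange a routine repeat to see whether it persists.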